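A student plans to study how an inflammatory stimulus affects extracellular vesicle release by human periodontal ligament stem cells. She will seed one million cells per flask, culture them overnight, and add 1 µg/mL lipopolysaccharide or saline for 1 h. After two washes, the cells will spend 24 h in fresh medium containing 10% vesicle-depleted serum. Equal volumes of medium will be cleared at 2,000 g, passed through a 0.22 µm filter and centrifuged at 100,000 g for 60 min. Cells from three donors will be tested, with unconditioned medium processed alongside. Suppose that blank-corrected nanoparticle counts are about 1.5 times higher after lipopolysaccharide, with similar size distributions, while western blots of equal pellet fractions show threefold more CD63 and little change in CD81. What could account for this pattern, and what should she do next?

My first thought is whether the flasks end up with equal numbers of cells, since she is comparing equal volumes of medium. If lipopolysaccharide killed cells, fewer producers would lower the count, making the increase an underestimate. Dying cells could shed small particles too, but a one-hour pulse at 1 µg/mL is unlikely to kill many of these stem cells. Extra growth would need to yield 50% more cells within a day, and should raise CD81 along with CD63. Neither seems a good explanation.

Could leftover lipopolysaccharide aggregates count as particles? The medium blank would miss those, but two washes and fresh medium should leave very little, and aggregates cannot supply CD63.

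That leaves the mismatch between the markers. Threefold more CD63 across 1.5 times as many particles means roughly twice as much per particle on average, while CD81 per particle falls by about a third. Similar sizes tell me little here, because vesicle subtypes overlap.

I would read this as modestly increased release with altered composition: more of a CD63-rich, possibly endosomal subpopulation, more CD63 loaded per vesicle, or both. Next she should use single-vesicle CD63/CD81 staining to separate these possibilities, blot cell lysates for increased CD63 expression, and check syntenin or TSG101 in density-purified vesicles. Viable counts at harvest will let her express release per cell.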